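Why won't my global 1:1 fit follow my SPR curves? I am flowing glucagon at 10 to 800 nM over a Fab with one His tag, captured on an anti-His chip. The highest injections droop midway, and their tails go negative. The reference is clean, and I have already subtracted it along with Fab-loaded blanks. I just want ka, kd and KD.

Binding probably dislodges some of your much heavier Fab, which blanks without glucagon cannot mimic. Replace the global fit with two separate fits.

Keep association only until just before the droop, fit R = Req × (1 − exp(−kobs × t)), and plot kobs against molar concentration to get ka as the slope. Restart time at dissociation and fit R = A × exp(−kd × t) + offset, letting the offset fall below zero. Then KD = kd/ka.

The fix is unproven, so try biotin capture if changing the windows changes your answer.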